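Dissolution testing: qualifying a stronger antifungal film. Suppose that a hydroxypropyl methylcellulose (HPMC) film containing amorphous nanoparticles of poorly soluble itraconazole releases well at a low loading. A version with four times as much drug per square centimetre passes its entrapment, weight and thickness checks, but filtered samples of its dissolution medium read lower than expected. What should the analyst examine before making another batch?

First convert both results to milligrams released from equal areas. A stronger film can release less drug in total. This happens with curcumin–chitosan nanoparticles in HPMC, for reasons that remain unsettled, and routine film checks miss it. With itraconazole it is a possibility to test.

Repeat both loadings together under sink conditions, verifying by a solubility measurement that the medium can comfortably dissolve the whole dose. Assay filtered medium, unfiltered medium with its solids dissolved in solvent, and an extract of the spent film.

If the shortfall disappears, or the missing drug turns up as solids in the medium, correct the assay. If the drug remains in the film, the formulation needs attention.

In that case, give plasticizer swaps and small polymer additions low priority, since they fail to rescue the heavily loaded curcumin film. Hydroxypropyl starch does rescue that film, which makes it the first candidate here, although it is unproven for itraconazole. Keep HPMC if properly measured release at full strength is adequate. If the film retains its drug, cast a starch version and test it at full strength.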